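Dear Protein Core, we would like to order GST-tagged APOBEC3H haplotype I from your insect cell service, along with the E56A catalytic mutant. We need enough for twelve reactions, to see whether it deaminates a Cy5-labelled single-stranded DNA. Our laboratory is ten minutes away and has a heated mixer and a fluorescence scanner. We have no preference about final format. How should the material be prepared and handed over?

Thank you for the details. Choosing a format means choosing the state in which your enzyme will be judged. Delicate proteins don't always keep their function from one stage of purification to the next, so a tube can contain the right protein and still misrepresent what it can do.

We would normally send a glutathione eluate. For your construct, that risks a false negative: it can be plainly active while attached to resin and have no measurable activity after release. You could run all twelve reactions and wrongly decide that your DNA isn't a substrate. The evidence is qualitative and there is no established explanation, so we couldn't promise that a rushed delivery or RNase would help.

We therefore propose to supply both proteins on freshly washed beads, for you to assay directly, since a negative from an eluate would leave your question open. Please collect them as we finish washing, because even bound enzyme declines at 4°C.

You will receive 50% slurries in reaction buffer. Have the mixer at 37°C beforehand. Using wide-bore tips, combine 18 µL of well-mixed slurry with 2 µL of 1 µM DNA, and shake for two hours. Then spin out the beads and take the liquid through uracil DNA glycosylase, alkali and a denaturing gel.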